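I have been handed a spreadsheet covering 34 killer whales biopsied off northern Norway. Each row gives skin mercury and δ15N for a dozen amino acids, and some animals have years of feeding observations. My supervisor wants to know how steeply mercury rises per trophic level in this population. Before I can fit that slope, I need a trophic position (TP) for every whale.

My reflex is the glutamic acid–phenylalanine equation, but that gap widens too little in whales, which would distort my slope. I'll use proline: TP = 1 + (Pro − Phe − 3.1)/4.5.

Its record elsewhere is mixed, even misranking species, so I must first see whether our well-observed animals land near one plus their diet-weighted mean prey TP. If they miss badly, I stop. Otherwise, I'll fit a provisional slope using only this population's skin. For subtler diet contrasts, I'll cluster profiles of several amino acids, since I can't count on threonine.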